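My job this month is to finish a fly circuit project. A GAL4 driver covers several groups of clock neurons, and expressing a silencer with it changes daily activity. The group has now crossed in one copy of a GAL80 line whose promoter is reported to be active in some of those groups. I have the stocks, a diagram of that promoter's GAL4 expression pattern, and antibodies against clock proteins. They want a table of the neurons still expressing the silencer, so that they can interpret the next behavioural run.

A hasty table would cross off every cell in the promoter diagram and could overstate what we removed. GAL80 has to bind GAL4, so strongly driven cells can escape. The diagram also benefits from GAL4 amplification, and a promoter that gives visible labelling that way may make too little GAL80 to repress.

Even native protein is an imperfect guide. With DvPdf-GAL4, one Cry-GAL80 copy blocks the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron. It spares the PDF-positive small ventrolateral neurons, although they contain CRY, and apparently the CRY-negative dorsolateral neurons. That picture is qualitative, and the GAL80-to-GAL4 ratio is an unmeasured explanation. I cannot borrow the list for another pairing.

1. I will record each group's driver strength and whether the promoter's native protein is detectable there.
2. I will pencil in loss where the protein is present and the driver moderate, and retention where it is undetectable. The most strongly driven cells get flagged as possible escapers.
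3. I will image GFP in our exact genotype and copy number beside siblings lacking GAL80, using the same settings. Co-staining for PDF, PER or CRY will identify cells even when GFP is gone. This is the decisive step, and it overrules my predictions.
4. I will score projections as well as cell bodies. Losing one cell can fall within normal counting variation, while losing its fibres may be obvious.
5. If cells that we must exclude stay green, I will try a second GAL80 copy or add a GAL80 specific to them, then image again.
6. I will build the table from the observed pattern. An effect that disappears with GAL80 points to the cells that lost expression. An effect that survives could come from any remaining cell, including those the diagram would have crossed off.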